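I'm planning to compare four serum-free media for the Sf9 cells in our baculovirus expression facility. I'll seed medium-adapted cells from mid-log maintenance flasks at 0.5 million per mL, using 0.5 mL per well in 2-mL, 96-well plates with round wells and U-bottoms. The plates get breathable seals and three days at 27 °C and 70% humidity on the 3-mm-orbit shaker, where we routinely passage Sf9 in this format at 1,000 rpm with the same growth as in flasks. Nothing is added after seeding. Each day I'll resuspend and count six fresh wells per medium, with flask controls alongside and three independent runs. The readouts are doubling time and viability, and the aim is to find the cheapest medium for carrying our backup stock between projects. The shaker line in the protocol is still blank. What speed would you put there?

A narrow well on a 3 mm orbit needs much faster shaking than a flask does to get the liquid circulating. Too slow a speed lets the cells settle into the U-bottom and run short of oxygen, and round wells have no corners to help with mixing. That would be my main worry in a new setup, because poor aeration could make all four media look alike. But you already get flask-like growth in this format on this shaker at 1,000 rpm, which is good evidence that suspension and oxygen supply are adequate. It also argues against shear damage or wet seals being a problem at that speed.

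Nothing in the comparison seems to ask more of the system than routine passaging does. From 0.5 million per mL, with a doubling time of about a day, you should reach roughly 4 million per mL by day three, an ordinary density for Sf9 in serum-free medium. You add nothing after seeding, so there is no infection or transfection step to make the cells more fragile. Counting fresh wells each day also means that sampling won't reduce the volume and change the mixing in wells you count later.

The media could differ somewhat in foaming or shear protection, but the cells are already adapted, and your parallel flasks would reveal a medium that does badly only in plates. Evaporation over three days should be modest with those seals and that humidity, and your routine growth suggests it is tolerable. Since you are choosing a medium for carrying backup stock, doubling time and viability under your usual conditions are the right things to measure.

I would put 1,000 rpm on the 3 mm orbit and run it as planned. I'm confident that is the right setting.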